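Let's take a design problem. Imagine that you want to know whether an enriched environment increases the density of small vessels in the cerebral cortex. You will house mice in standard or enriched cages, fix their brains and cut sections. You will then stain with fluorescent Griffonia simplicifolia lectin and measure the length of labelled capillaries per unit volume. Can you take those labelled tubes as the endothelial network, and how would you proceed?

Yes, you can. Some of you will remember that this lectin can point to the wrong cell. That happens in rat brain arterioles dissociated with Liberase TM and trypsin and stained in EDTA buffer, where it labels smooth muscle and leaves endothelium blank. Labs get different results there, so anyone working with such a digest should check it with a CD31 co-stain.

But look at our material. We have sections of mouse brain, where the lectin is an established endothelial stain. The cause of the rat pattern is unknown, but none of the candidates applies to us. If it is species, we are using mice. If proteases strip the binding sites, we aren't digesting anything. If EDTA weakens binding, our ordinary section stain contains none.

So we follow the normal procedure. First, fix all the brains alike and cut sections of equal thickness at matched cortical levels. Code the slides so that whoever measures them doesn't know the housing group.

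Second, block the sections and incubate them with lectin at the supplier's recommended concentration, in the usual calcium-containing buffer. Process both groups together, and include a section without lectin to show the background fluorescence. Then wash and mount.

Third, collect confocal stacks from systematically sampled fields, keeping the microscope settings constant.

Fourth, trace the continuous tubes, using the same diameter limit for capillaries throughout. This lectin can also label microglia, so leave out the small branched cells, as you always would.

Fifth, divide the total capillary length by the tissue volume that you imaged. Average the fields within each mouse, because the animal is what you are comparing, and allow for shared cages in the analysis.

Nothing here calls for a different marker. Stain with the lectin, trace the network, and report capillary length density for the two groups.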